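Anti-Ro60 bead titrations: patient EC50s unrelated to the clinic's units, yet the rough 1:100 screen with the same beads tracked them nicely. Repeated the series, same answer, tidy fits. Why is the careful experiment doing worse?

My bet is the fitting. Sera can plateau at very different heights on beads, and that height can reflect antibody level. An EC50 is relative to each serum's own plateau, so it discards the height your screen keeps. Overlay the raw curves and check these in order:

1. If fitted tops differ widely, weak sera are getting flattering EC50s. Don't force a shared top. Use area under the background-subtracted curve, over the same log-dilution range throughout.
2. If curves never flatten, their EC50s are extrapolations. Start weak sera at 1:25 and extend strong ones further.
3. If signal dips in the most concentrated wells, drop those hooked points and refit.

First, check that the titration's own 1:100 wells track the clinic. If not, suspect the dilutions or sample mapping. Then compare both readouts with the clinic's units by Spearman correlation, which needs no new data. If 1:100 does as well as area, and strong sera don't bunch at one ceiling, keep the screen for ranking, as log(antigen-bead/empty-bead signal).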